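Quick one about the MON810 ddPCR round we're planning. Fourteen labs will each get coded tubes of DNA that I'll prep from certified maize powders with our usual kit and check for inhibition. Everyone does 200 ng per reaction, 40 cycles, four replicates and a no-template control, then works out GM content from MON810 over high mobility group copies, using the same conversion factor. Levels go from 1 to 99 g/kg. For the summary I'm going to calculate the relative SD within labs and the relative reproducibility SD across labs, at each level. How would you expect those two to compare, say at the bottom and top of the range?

Let's write reproducibility variance as within-lab variance plus a between-lab component, and size each.

Our 200 ng holds roughly 73,000 maize reference copies. At 1 g/kg, allowing for hemizygosity and unread droplets, we count only about 20 MON810 molecules per well. That gives roughly 20 to 25% scatter from counting alone. At 99 g/kg we count about 2,000, so counting error falls to roughly 2 to 3%.

What could separate the labs? Extraction differences are removed because everyone receives the same DNA, and any error in the shared conversion factor moves everyone together. Pipetting and droplet volume largely cancel in the ratio, especially in duplex. Threshold placement remains, but with well-separated clusters it should add only a few percent. It would need to approach the counting error to open a real gap, which is unlikely at the bottom and possible at the top. For example, adding 3% in quadrature takes 22% to 22.2%, but takes 3% to 4.2%.

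So we expect reproducibility to be equal to or modestly above repeatability, with both falling as GM content rises. As rough per-well estimates, both should be around 20 to 25% at 1 g/kg, while at 99 g/kg we might see 3 to 4% within labs and 4 to 6% across them. We should calculate both on the same basis, since averaging four wells halves the counting error. If the estimated between-lab variance comes out negative at the bottom, we set it to zero. These figures describe the measurement of supplied DNA, excluding extraction.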